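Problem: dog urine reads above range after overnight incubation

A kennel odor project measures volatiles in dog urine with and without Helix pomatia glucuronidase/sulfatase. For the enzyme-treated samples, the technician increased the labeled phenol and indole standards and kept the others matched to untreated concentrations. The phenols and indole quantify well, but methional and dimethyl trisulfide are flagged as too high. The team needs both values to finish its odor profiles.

Increase the sulfur standards too, sizing them from the rise you measure. This treatment can lift odorants tenfold or more even without an obvious conjugation site, so functional groups are a poor guide. For new digests, spike after incubation with untreated concentration × urine volume × about 10 for methional or 15 for dimethyl trisulfide. Those figures are tentative and apply to human urine, so check paired portions from several dogs and revise them. Aim for equal analyte and standard, and repeat anything outside 1:5 to 5:1.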